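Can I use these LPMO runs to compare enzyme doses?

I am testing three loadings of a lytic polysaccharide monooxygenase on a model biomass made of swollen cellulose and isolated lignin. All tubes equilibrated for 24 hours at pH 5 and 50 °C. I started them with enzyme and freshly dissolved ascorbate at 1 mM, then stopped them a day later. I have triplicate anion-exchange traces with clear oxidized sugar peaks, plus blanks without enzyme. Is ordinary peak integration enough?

Yes, analyze them in the normal way.

The time to worry about equilibration is when lignin is the enzyme's only electron donor. Small phenolics from the lignin are thought to ferry the electrons, and leaving lignin and cellulose warm for a day beforehand can give less product, even without discarding anything. For that experiment you would bring dry lignin, cellulose, buffer and enzyme together at the start.

You supplied fresh ascorbate along with the enzyme, so your reactions had a good donor that never went through the wait. Every tube also shares the same history. Here is how to proceed.

1. Overlay the reactions and blanks, and identify the oxidized sugar peaks. Ascorbate gives some peaks of its own, so check that your blanks contained it and leave those peaks out.
2. Integrate the same oxidized peaks in every trace, using consistent baseline settings, and sum them for each tube.
3. Subtract the mean blank area over the same retention windows.
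4. Calculate the mean and standard deviation for each loading, and plot them against enzyme dose.
5. Describe the values as relative endpoint yields. A single time point does not give a rate, and a plateau may mean that something other than enzyme became limiting.
6. State the equilibration and the ascorbate addition in your methods. These results describe oxidation with ascorbate present, so they do not measure how well lignin donates electrons alone.

Should you later drop the ascorbate, revisit the schedule. Evidence for the timing penalty is narrow, and not every group sees the same thing, so test it with your own materials. Run equilibrated and newly mixed replicates for the same time with enzyme, then divide the first blank-corrected area by the second. A value around one or greater would justify keeping the wait. Your present dose comparison needs no repeat.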